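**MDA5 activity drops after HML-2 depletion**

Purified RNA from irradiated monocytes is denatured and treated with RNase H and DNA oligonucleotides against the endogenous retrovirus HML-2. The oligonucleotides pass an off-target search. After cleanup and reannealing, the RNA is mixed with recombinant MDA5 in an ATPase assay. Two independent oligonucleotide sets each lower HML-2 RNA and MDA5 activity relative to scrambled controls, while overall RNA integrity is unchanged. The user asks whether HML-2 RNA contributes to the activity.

In living cells, retroviral RNA can trigger interferon and NF-κB signals that drive other retroviral promoters. Knocking down one family might therefore lower unrelated ones, an unproven mechanism that makes other expressed families worth measuring in cellular knockdowns.

Here, depletion took place after extraction, and the readout uses purified protein. Nothing is being transcribed, so that feedback cannot operate. The sequence search, scrambled controls and agreement between oligonucleotide sets support the ordinary interpretation. Report that HML-2 RNA contributes to MDA5 activation by this preparation.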